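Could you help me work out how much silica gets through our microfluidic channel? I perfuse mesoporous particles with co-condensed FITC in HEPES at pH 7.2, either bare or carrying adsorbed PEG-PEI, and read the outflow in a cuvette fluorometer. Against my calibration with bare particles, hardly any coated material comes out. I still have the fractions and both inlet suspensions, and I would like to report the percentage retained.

These readings arise from both particle concentration and brightness, and PEG-PEI can cut brightness roughly 5- to 20-fold despite its positive charge. Your calibration would count that as retention. The range is poorly established, so measure (coated − blank)/(bare − blank) at equal silica concentration.

Then dilute each inlet suspension in perfusion buffer to make its own standards. Bring standards and fractions to 1 M NaOH, rock overnight to dissolve the silica, and read at 490 nm excitation and 520 nm emission. Calculate concentration as (signal − blank)/slope, using the matching curve.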